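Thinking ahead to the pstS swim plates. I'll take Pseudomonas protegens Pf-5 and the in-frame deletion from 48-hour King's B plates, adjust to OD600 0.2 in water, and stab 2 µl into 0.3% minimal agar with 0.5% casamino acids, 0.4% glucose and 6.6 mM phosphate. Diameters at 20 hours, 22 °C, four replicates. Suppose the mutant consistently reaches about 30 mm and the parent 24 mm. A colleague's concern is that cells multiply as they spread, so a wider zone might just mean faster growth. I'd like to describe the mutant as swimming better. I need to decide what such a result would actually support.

Let's start with what moves the edge. Cells swim outward and divide behind the front, so both processes contribute. We inoculate roughly 300,000 cells, and at a rough doubling time of one to two hours, they multiply substantially over 20 hours. If we subtract a starting radius of about 1.5 mm, the parent advances 10.5 mm and the mutant 13.5 mm, nearly 30% farther.

How much extra growth would that take? If front speed scales with the square root of growth rate times cell diffusivity, we need about 65% faster growth. If it scales more nearly linearly, as chemotactic expansion can, we still need about 30%. Alternatively, with the front moving at roughly 0.7 mm per hour, the mutant would need a head start of about four hours.

Now we set those against what the deletion does. Losing PstS impairs high-affinity phosphate uptake and typically leaves the Pho regulon switched on. That should be neutral or costly for growth, so a 30 to 65% gain is implausible. Both strains also come from the same plate conditions into amino acid-rich medium, giving little reason for such a large difference in lag.

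Could the parent run out of phosphate and lose ground that way? Our 6.6 mM is about 200 mg of phosphorus per litre, enough for very roughly 7 g of dry cells per litre. The sparse population at the edge is far below that and keeps entering fresh medium, so phosphate should not limit it.

We can therefore reasonably read 30 versus 24 mm as enhanced swimming motility in soft agar under phosphate-replete conditions, with faster growth an unlikely explanation. A growth curve in the same medium at 22 °C would answer your colleague directly. We should stop short of saying that individual cells swim faster, since chemotaxis, reversal frequency and the motile fraction also affect the diameter.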